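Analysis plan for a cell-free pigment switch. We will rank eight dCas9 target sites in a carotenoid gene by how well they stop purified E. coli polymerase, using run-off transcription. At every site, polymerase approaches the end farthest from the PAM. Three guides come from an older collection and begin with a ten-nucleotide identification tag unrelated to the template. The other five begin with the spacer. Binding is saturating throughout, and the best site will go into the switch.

Tagged guides will be remade without tags before sites are ranked. Polymerase displaces these guides from the 5′ end, where an unpaired tail probably helps RNA–DNA separation begin. A good site could therefore look leaky despite saturated binding. Because evidence for this effect is limited, we will measure tagged and untagged versions together, holding chase time and GreB constant. At the winning site, we will test a five- to seven-nucleotide inverted repeat that pairs with the displaced DNA strand and bridges the bubble, against unmodified and noncomplementary-tail controls.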